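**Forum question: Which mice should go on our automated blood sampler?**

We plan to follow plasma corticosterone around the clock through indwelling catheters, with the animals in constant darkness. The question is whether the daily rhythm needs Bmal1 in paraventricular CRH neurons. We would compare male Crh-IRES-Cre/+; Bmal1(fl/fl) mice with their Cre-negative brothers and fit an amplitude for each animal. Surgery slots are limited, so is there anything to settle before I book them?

**Best answer:** Your hormone profiles will come from mice whose CRH neurons may still contain BMAL1. In floxed males, one Crh-IRES-Cre copy leaves the protein there, while two remove it and blunt corticosterone rhythms in darkness. That effect is known from feces, so judge its size in plasma yourself.

Results differ between labs, so before surgery, co-stain CRH and BMAL1 in floxed mice with zero, one and two copies, perfused at one circadian time. If one copy deletes well, proceed. If only two do, catheterize two-copy knockouts plus homozygous Cre-only controls to reveal knock-in side effects. Change strategy if neither deletes or those controls are abnormal.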